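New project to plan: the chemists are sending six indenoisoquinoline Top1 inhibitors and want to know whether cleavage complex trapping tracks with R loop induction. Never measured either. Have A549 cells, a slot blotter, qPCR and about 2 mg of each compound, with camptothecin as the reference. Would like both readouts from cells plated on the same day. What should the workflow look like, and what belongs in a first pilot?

Use the RADAR assay on your slot blotter for trapped Top1, and DRIP-qPCR on sister dishes for R loops, lysing immediately for RADAR but after a short washout for DRIP. SDS turns trapped Top1 into permanent nicks that probably let nearby hybrids unwind, so your best trappers could otherwise look like poor R loop inducers. Establish both assays with camptothecin before using the new compounds.

Plate from one suspension for about 70% confluence, using six-well plates for RADAR and 10 cm dishes for DRIP, and dose from the same drug dilution. Make 10 mM DMSO stocks if solubility allows, and freeze aliquots in the dark. Two milligrams should give roughly 400 µl, which is plenty.

For RADAR, aspirate and lyse immediately in a guanidinium reagent such as DNAzol. Don't wash first, because the complexes reverse within minutes. Ethanol precipitate, dissolve in 8 mM NaOH, and load about 250, 500 and 1,000 ng of DNA onto nitrocellulose. Probe for Top1, with a parallel anti-DNA blot for loading.

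For DRIP, rinse all dishes with PBS and allow 15 minutes in drug-free medium at 37°C for resealing. Then lyse in SDS and proteinase K, extract gently and restriction digest. Use about 4 µg of DNA and 10 µg of S9.6 per IP, with an RNase H-treated control. RPL13A and TFPT are usual positives and SNRPN a negative. Add promoter and gene body sites from a couple of active genes, since responses vary by position.

The first pilot should compare DMSO with 1 and 10 µM camptothecin at 10 and 60 minutes, on two separate days. At 10 µM for 10 minutes, run both assays with and without recovery. Look for dose-dependent RADAR signal, DRIP positives at least tenfold above the negative, and a reproducible drug response. Then run one indenoisoquinoline through the same conditions, as its kinetics may differ.

For the panel, test 0.1, 1 and 10 µM in three independent experiments, with camptothecin in every batch, and plot hybrid change against trapping. The dose range matters because some indenoisoquinolines intercalate and suppress trapping at high concentrations. Their complexes may also outlast 15 minutes, so first check each by RADAR after washout. Use the shortest common recovery that brings trapping near baseline, since hybrids can also decay. Ask the chemists for an inactive analogue too.

If RADAR is too noisy, the cesium chloride ICE assay is cleaner but needs an ultracentrifuge. If DRIP misses the early response or a compound reverses too slowly, try dead RNase H1 ChIP on cells fixed without washout.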